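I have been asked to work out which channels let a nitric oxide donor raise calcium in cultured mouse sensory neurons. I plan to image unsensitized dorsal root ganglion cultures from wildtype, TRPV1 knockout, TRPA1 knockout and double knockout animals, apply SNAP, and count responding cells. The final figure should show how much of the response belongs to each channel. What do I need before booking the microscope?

Subtracting each knockout from wildtype would mislead me. SNAP gives fast responses through TRPV1 and slow ones through TRPA1, but deleting TRPV1 nearly eliminates both. I would credit TRPV1 with almost everything. Mustard oil wouldn't warn me, since it still activates many of those knockout neurons.

What I need most is a wildtype condition with TRPV1 blocked acutely. I'll start 1 µM BCTC three minutes before a five-minute application of 3 mM SNAP, and call onsets after about one minute slow. Roughly two thirds of slow responders should survive BCTC, whereas 100 µM AP-18, which blocks TRPA1, should remove nearly all.

Labs using different agonists get different results, so I'll pilot wildtype, BCTC-treated wildtype and TRPV1 knockout cultures, recording amplitudes as well as counts. I'll also confirm that BCTC silences capsaicin responses and that both blockers together bring SNAP responses to double knockout levels.

Where drug and deletion agree on both measures, I'll read the knockout normally. Any response that survives BCTC and yields to AP-18 goes under TRPA1 in my figure.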